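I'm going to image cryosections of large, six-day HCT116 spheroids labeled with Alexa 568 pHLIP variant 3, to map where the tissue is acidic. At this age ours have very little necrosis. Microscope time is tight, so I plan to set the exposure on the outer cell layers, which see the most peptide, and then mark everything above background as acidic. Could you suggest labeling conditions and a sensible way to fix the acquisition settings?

The fluorescence in these sections comes from two sources. The peptide inserts into membranes in acid, which labels the core, and it also labels the rim nonspecifically. Expect moderate signal in the outer 50 µm, a dip at 50-100 µm, and a much brighter core. An exposure chosen on the edge therefore risks saturating the center, and a simple background threshold will wrongly call the rim acidic.

The most important addition is K-pHLIP, a control that does not insert. It labels the rim about as strongly as pHLIP but leaves the core unlabeled.

1. Seed 750 cells per well in ultra-low attachment 96-well plates, in DMEM with 10% fetal bovine serum, and spin for 5 minutes at 600 rpm. Your six-day spheroids fall within the useful window of 4-7 days. Keep necrosis low, as it can interfere with labeling.
2. Start by incubating intact spheroids for 24 hours with 2 µM Alexa 568 pHLIP variant 3. Give separate spheroids from the same plate 2 µM Alexa 594 K-pHLIP for the same time.
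3. Wash twice in PBS, fix in 4% paraformaldehyde, and embed in OCT. Cut 5 µm cryosections through the equator so that they include the true center.
4. Find the brightest pHLIP core and choose settings that leave it below saturation. Confirm that the rim is still visible with each peptide.
5. Hold gain and exposure constant across the sections. Do not let the software automatically brighten the control images.
6. Plot intensity against distance from the surface for both groups, and compare which depths each peptide labels. Putting pH numbers on these curves would take an independent calibration.

Set your exposure on the core, and mark as acidic only the regions that pHLIP labels and K-pHLIP does not.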